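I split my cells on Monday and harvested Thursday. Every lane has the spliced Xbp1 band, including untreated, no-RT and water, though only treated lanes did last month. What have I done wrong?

This is almost certainly contamination of the PCR, most likely with spliced product from last month's runs. The water control never saw your cells, so the Monday to Thursday schedule can't explain it. Genomic DNA doesn't fit either, because it would give the intron-containing product. An Xbp1s plasmid is the other likely source if anyone nearby uses one.

First check that the band in the water lane runs exactly with the spliced band in a treated sample. If it is fuzzy and below about 100 bp, it may be primer dimer, which a hot-start enzyme and less primer should fix. Otherwise, I'd do the following:

- Discard the opened water, working primers and master mix. Replacing them is usually cheaper than finding the culprit.
- Clean the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes, then rinse with water. Ethanol won't destroy DNA.
- Set up somewhere that never sees PCR products, with filter tips, fresh gloves and pipettes that have never loaded a gel.
- Run three or four water reactions with the new reagents at your usual cycle number before risking samples. Add one known positive, pipetted last.

If the waters are clean, retest your cDNA and no-RT samples. A band remaining in the no-RT means the contamination is in those tubes, the RT reagents or the RNA, so remake cDNA from DNase-treated RNA with fresh reagents, and re-extract only if that fails. If the waters are still positive, reorder the primers and borrow another lab's bench and pipettes. For a stubborn problem, move to primers that sit outside the old amplicon, which then can't serve as template.

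Don't quantify this gel, even the treated lanes, but your RNA may well be fine. If untreated cells still show splicing once the controls are clean, three days of growth may have left them crowded or short of glucose, so seed lighter and feed the day before. From now on, freeze reagents in single-use aliquots and open finished reactions only at the gel bench.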